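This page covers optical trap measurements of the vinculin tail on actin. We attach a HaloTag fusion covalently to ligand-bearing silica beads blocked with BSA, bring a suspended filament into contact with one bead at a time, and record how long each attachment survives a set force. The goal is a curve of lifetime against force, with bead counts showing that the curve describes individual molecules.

A bead that binds once and never again is not enough. Despite covalent chemistry and good blocking, some protein probably adsorbs to the BSA, catches actin and is torn off by the first pull.

1. **Prepare mock beads with every batch.** Leave out only the HaloTag ligand. Block them, add the full vinculin fusion, and wash and assay them as usual. Test protein-free beads too, but remember that neither they nor tag-only beads can expose adsorbed vinculin, since they contain none.

2. **Require at least two separate loaded events before calling a bead active.** Counting one-off beads inflates the active fraction. If mocks meet this standard, improve the washes or raise the cutoff.

3. **Report one-off beads separately.** Keep them in the total tested and exclude their lifetimes. Their rupture rate is the sum of bond and anchor failure rates, so the bond may look too short-lived.

4. **Search long enough, checking filament contact throughout.** With event rate k on repeating beads, the chance of missing a real molecule in time T is exp(−kT)(1 + kT). At two events per minute, three minutes keeps this below 2%.

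5. **Dilute to an active fraction f near 0.1.** Mean occupancy is λ = −ln(1 − f), and a share 1 − λexp(−λ)/f of active beads, about 5%, should carry several molecules. Repeat the calculation with one-off beads included as a conservative check.

6. **Record tens of events per bead.** This gives multistep release a chance to appear. Use lifetimes only from repeaters that always let go in one step. Multistep beads remain active, and their share should be compared with the prediction because it can reach 30%.

7. **Review the batch.** Mocks should almost never pass, activity should rise with protein concentration, and lifetimes should agree between beads.

Support for the repeat rule is qualitative and comes from one protein, so your mocks matter. It does not apply if pulling causes irreversible change or rebinding is unobservably slow. Passing these checks does not prove that the binding unit is a monomer.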